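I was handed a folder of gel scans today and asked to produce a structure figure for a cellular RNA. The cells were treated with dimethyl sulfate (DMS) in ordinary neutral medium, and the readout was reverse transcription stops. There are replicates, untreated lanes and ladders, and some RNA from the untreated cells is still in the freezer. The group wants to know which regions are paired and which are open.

My instinct is to quantify just A and C, but then I would never see whether any uridines react. This RNA came from cells, so a U that repeatedly rises above background might be pseudouridine, which DMS seems to hit more easily. Calling it a strange fold would be premature.

I will therefore measure every position, mark reproducible U and G stops separately in the figure, and blank those bases only in the restraint file.

I cannot assume modification, since the idea has modest support and a mixed record elsewhere. After checking annotated sites, I will use the frozen RNA for carbodiimide mapping with CMCT. About 30 micrograms gets 0.17 M CMCT in denaturing urea-bicine-EDTA, around pH 9, for 10 minutes. Once precipitated, it gets four hours in 50 mM sodium carbonate and 2 mM EDTA, pH 10.4. Both incubations are at 37 °C.

Pseudouridine should keep its adduct, giving a stop missing from my minus-CMCT lane. Where that matches a DMS band, I will write "probable accessible pseudouridine." For DMS-only uridines, I can then consider unusual surroundings.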